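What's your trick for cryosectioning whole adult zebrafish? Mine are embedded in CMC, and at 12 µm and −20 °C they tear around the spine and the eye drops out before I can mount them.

Support the section with adhesive film as you cut. The spine and lens are much harder than the surrounding tissue, and Kawamoto cryofilm holds them in place better than CMC alone can. It should work on your existing blocks.

1. Let the block equilibrate in the cryostat for 30 to 60 minutes, since a core still cold from the freezer will shatter.
2. Trim to your plane, then move to a fresh stretch of blade, ideally one made for hard tissue. Tighten all the clamps, because any play shows up at bone.
3. Press chilled film firmly onto the block face, especially over the eye, and cut in one slow, continuous stroke with the anti-roll plate lifted.
4. Start at 16 to 20 µm and work back toward 12 µm once sections are intact.
5. Adjust temperature by the damage you see. Cracks and chatter call for warming to about −17 °C, while compression or smearing calls for about −24 °C. If tears still start at the spine, rotate the block so the blade meets it obliquely.
6. Mount the film tissue side up. For MALDI imaging, use double-sided conductive tape, dry it in a desiccator and test one section for charging and mass shifts.

Without film, I'd embed the next fish in 5% CMC with 10% gelatin, which grips and supports better. Blot the fish dry and coat it in lukewarm medium first, especially around the eyes and gills, because surface water freezes into a layer that separates. Freeze it in isopentane chilled with dry ice. A gap between skin and medium is the sign that embedding is your main problem.

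If you only need histology, fix overnight in 4% paraformaldehyde, decalcify in 0.5 M EDTA for about five days and cryoprotect in 30% sucrose. That makes bone much easier to cut, but washes out drugs and metabolites.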